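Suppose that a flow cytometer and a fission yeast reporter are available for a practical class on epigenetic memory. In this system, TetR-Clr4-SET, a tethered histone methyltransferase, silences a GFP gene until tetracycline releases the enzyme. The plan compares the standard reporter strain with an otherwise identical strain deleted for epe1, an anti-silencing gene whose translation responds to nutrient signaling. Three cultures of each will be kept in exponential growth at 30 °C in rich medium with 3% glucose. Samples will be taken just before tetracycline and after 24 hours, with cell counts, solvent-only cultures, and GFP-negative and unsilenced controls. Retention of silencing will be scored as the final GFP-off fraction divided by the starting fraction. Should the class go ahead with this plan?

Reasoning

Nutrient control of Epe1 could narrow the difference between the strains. It could also complicate the comparison in other ways, since changing nutrition affects growth and many proteins besides Epe1. None of that needs predicting unless nutrition actually changes, though. Here both strains remain exponential in the same rich medium with 3% glucose, and the only engineered difference is the deletion itself.

The score depends on the strains being comparably silenced at the outset, because a ratio cannot make weakly and strongly silenced chromatin equivalent. With the methyltransferase tethered, the standard strain should be well silenced, and losing an anti-silencing gene gives little reason to expect less. The samples taken before tetracycline already check this, while solvent-only cultures reveal any drift.

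Over 24 hours the cells will divide nine or ten times, diluting the original histones several hundredfold or more. Cells that stay dark must therefore be maintaining the silent state, and the counts show whether both strains divided similarly.

Yes, the plan is sound as written. Using one GFP-off gate throughout, the class is very likely to see higher retention in the deletion strain.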